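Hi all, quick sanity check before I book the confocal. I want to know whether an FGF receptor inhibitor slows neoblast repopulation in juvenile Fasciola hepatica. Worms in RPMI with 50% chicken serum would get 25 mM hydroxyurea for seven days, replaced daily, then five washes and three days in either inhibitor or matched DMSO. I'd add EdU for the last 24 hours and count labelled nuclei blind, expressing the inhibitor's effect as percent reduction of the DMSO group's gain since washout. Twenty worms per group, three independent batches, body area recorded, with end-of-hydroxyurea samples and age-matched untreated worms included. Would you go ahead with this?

Everything in this readout is divided by the DMSO group's gain after washout, so I want to know what a neoblast can do by then. On the first day in 25 mM hydroxyurea, it runs short of deoxynucleotides and stalls in S phase. Released soon afterwards, it would probably resume. Here it gets fresh drug daily for a week, long enough for stalled forks to collapse and for cells to die or leave the cycle permanently. Others entering S phase during that week meet the same fate.

After the washes, any survivor has two days to recover before EdU arrives and one day to incorporate it. Some neoblasts may have sat out the treatment and could rebound, but nothing stated shows that enough do so on this schedule. The worms could look alive and motile throughout, because their differentiated tissues do not need to divide. If the DMSO group stays near its washout count, the inhibitor has nothing to reduce, and the percentage becomes noise divided by almost zero.

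Carryover worries me less, since hydroxyurea is small and soluble and five washes should clear it. Chicken serum at 50% supports juvenile growth, and the untreated worms will reveal any failure of culture or labelling. Blind counting and body area address scoring bias and size. However, neither those measures nor three batches can create a recovery. The end-of-hydroxyurea samples cannot predict one either, because arrested cells and absent cells are both EdU-negative. For the same reason, any gain will reflect restarting replication as well as rising cell numbers.

I would hold the full booking and first take one small batch through hydroxyurea and DMSO recovery alone, with washout and untreated comparators, labelling separate groups for the 24 hours ending on recovery days three and six. If day three shows a gain well beyond the variation between worms, go ahead as written. If the gain appears only at day six, extend the recovery. If neither shows one, shorten the hydroxyurea exposure until the controls rebound before testing the inhibitor.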